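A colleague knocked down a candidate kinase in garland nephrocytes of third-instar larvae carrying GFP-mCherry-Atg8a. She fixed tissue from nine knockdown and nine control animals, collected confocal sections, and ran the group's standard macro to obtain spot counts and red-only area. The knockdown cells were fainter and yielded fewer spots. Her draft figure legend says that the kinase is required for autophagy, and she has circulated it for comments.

Thresholding spots and measuring red-only area is standard for fat body, but in garland nephrocytes it can turn the answer upside down. These cells seem to degrade the reporter so rapidly that large, scorable autophagosomes do not appear. Induction makes them fainter, leaving less signal above a threshold, while a block lets reporter accumulate. The mCherry pattern is also irregular, possibly because the cleaved tag persists and aggregates. Her faint cells may therefore have more autophagy, the opposite of what the legend implies.

I recommend repeating the comparison with whole-cell GFP as the readout.

1. Cross the kinase hairpin in parallel with a neutral control, Tor RNAi for induction and Atg5 RNAi for a block. Tsc1 RNAi can add an indirect block. Match driver, temperature and UAS transgene count so that reporter production is comparable.
2. Adjust the microscope until the dimmest control is above background and the brightest is unsaturated, then leave it alone.
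3. Draw around each cell in the same kind of plane and take its mean background-subtracted GFP, with no spot segmentation.
4. Average the three brightest representative cells from each larva.
5. Divide that average by the mean of the control larvae. A result under one suggests more autophagy, and a result over one suggests less.
6. Compare genotypes using larvae as replicates. Nine per group is reasonable, subject to the spread in her controls.

This relative index has thin support and has not behaved consistently across labs. She should trust it only if Tor RNAi lowers GFP and the blocking controls raise it in her hands.

A kinase could also alter cell size or protein synthesis. Before rewriting the legend, she should look for autophagic vesicles by electron microscopy, test whether Atg5 co-knockdown restores the signal, and confirm that plain GFP under the same driver stays unchanged.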